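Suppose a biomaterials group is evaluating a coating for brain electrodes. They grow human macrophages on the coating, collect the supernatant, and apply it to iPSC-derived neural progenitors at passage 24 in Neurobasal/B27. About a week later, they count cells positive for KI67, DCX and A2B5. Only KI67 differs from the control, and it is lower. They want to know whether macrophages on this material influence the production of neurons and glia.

First repeat the exposure on progenitors below passage 10 in KnockOut DMEM/F-12 plus 2% B27, with Neurobasal/B27 alongside. The need for this follows from how a count arises.

A cell becomes marker-positive in response to a signal only if its surroundings and history permit it. As a rough sketch:

observed change = signal × permissiveness of the medium × competence of the cells.

A product near zero cannot reveal which factor was small. Each marker also has its own factors, so falling KI67 cannot vouch for DCX or A2B5. With monocyte secretions, Neurobasal/B27 can conceal both increases, and prolonged passaging can abolish the glial one.

To separate the factors, hold the signal constant by using one supernatant batch in both bases. Give 5%, 12.5% and 25% for eight days, pair each dose with incubated cell-free medium, and include a known inducer. Masking means that the treatment effect varies with the base, so examine the interactions in:

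percent positive ~ conditioning × basal medium × dose + (1 | experiment).

A weak signal becomes the credible explanation when both bases stay flat and the inducer works in each. Support for masking is limited to monocytes and one embryonic-derived line, so this design also checks whether it applies here.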